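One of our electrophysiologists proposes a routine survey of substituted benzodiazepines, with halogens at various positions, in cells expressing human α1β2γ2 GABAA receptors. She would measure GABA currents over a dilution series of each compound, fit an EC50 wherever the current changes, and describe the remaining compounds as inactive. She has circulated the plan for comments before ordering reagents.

The plan needs changing at its last step. At this receptor, some benzodiazepines with a 4′ halogen have little effect alone, but in flumazenil they push the current roughly 25–40% below the GABA-plus-flumazenil level. Her survey would give them the same description as compounds that do nothing in either condition.

The main addition is a second full curve for each apparent negative. She should test 0.96 to 3000 nM with and without 3000 nM flumazenil, in no fewer than four independent experiments.

GABA near EC10, about 2 µM in this system, is suitable. Every concentration should be pre-applied without GABA, because benzodiazepines take time to reach their full effect. In the second arm, flumazenil should be present during both pre-application and the GABA application. She should verify that it blocks diazepam and normalise each arm to matching vehicle runs. The signal to watch for is a current smaller than the one given by GABA and flumazenil together.

Any such fall needs a follow-up within the same cells. She should record GABA alone, then GABA with 3000 nM flumazenil, and finally both with 3000 nM compound. Wells given flumazenil without compound on the same schedule provide the correction for rundown. If the final current is clearly smaller than both earlier ones, the compound has done more than reverse an effect of flumazenil. If it merely removes a rise that flumazenil produced, she should repeat the test using an antagonist that does not move the baseline.

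A confirmed fall should be described as inhibition in the presence of flumazenil. It is tempting to write that potentiation normally cancels the inhibition, but that is a hypothesis these recordings cannot settle. Two flat curves support "no detectable modulation under these conditions".

I recommend adding flumazenil to the order and approving the survey with the second arm included.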